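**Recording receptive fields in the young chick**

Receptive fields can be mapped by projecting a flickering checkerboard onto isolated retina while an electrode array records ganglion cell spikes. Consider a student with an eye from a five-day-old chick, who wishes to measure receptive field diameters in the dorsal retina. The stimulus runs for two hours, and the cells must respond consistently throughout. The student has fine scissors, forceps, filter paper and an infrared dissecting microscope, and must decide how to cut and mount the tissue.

The piece should have a smooth, rounded outline and come from tissue that has never folded. These requirements take priority over size.

A notched square is convenient and usually harmless in the mouse. Avian retina, however, is prone to spreading depression, in which a minor injury starts a wave of depolarisation that advances a few millimetres each minute. Corners are common starting points, even when magnesium is raised. Keeping them away from the electrodes offers little protection, since the wave travels.

**Isolation.** Work under infrared illumination in oxygenated, high-magnesium Ringer. Open the eye with minimal cutting, divide it along the dorsoventral axis and clear the vitreous. Excise a full-thickness slab, roughly 4 mm square, from the central dorsal region. Avoid the pecten, optic disc and area centralis, where axon bundles and a thick inner limiting membrane impede recording. Place the slab on filter paper with the ganglion cells downward, and blot the paper briefly from beneath so that the retina flattens and adheres. Remove the sclera, choroid and pigment epithelium, and free the retina after resubmerging the paper.

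**Shaping.** Select a region that stayed free of folds and cut a piece about 2–3 mm wide, or less if a fold would otherwise be included. Round every corner before transfer. A drawing takes the place of an orientation notch, and no relief slits are made.

**Mounting.** Carry the tissue on a spoon, steadied at its margin with forceps. In the chamber, remove the pinched margin with a curved cut. Position the piece ganglion-cell-side down with a fine brush, wick away the fluid, and add Ringer from above as soon as the tissue is exposed. Allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

**Checking.** A good preparation answers repeated flashes consistently for several hours. An advancing milky front signals a wave, and its origin should be examined for a corner, fold or grip mark. The guidance on shape derives from experience with dorsal retina of chicks up to two weeks old, without a controlled comparison.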